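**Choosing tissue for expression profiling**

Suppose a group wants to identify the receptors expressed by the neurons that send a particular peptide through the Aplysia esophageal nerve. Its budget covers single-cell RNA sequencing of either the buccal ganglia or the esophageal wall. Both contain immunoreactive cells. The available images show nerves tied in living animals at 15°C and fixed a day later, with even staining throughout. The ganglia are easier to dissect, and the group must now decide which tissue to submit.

The choice depends on where the axons originate, and these images do not answer that question. Sequencing the wrong tissue would still yield peptide-expressing cells and a plausible receptor list, so the error could pass unnoticed.

A one-day interval assumes that fast transport will heap peptide against the tie. That signal can fail to develop. The change to rely on is fading of the axon lengths that have lost contact with their cell bodies, which probably reflects degeneration and needs about three days. Locate the source as follows before spending the budget.

1. Under anesthesia, with the body in chilled, aerated seawater, open 1-1.5 cm just above the foot to expose the caudal-ventral buccal mass.
2. Ligate one esophageal nerve with 6-0 silk midway to its first branches, firmly enough to interrupt the axons. Its partner serves as the reference.
3. Stitch the wound, seal it with cyanoacrylate, and return the animal to its tank.
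4. **Let three full days pass before collecting tissue.**
5. Fix the ganglion and both attached nerves overnight in 0.1 M phosphate buffer containing 4% paraformaldehyde, 0.2% picric acid and 25% sucrose.
6. Immunostain and judge each segment along its length against the reference nerve, asking which has become weaker. Neither has to become stronger.
7. In fresh preparations, backfill toward the suspected source with biocytin and stain for the peptide. Prepare several, since small neurons often fail to fill.

If the ganglion side fades, submit the region of gut wall containing double-labeled cells. If the gut side fades, submit the ganglia. Leftover staining may reflect unfinished degeneration or a minority population, so describe the chosen tissue as the main source.

If neither side changes, postpone sequencing and try a longer interval. Support for three days is narrow, and another peptide may take longer to disappear.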